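Dear student,

A neuroscientist would naturally assume that light does nothing to mice lacking a light-sensitive protein. Yet illumination during a maze test can abolish their taste for novelty, perhaps by distracting them, leaving no preference for the experiment to remove.

A microbiologist might equally trust bare plastic as the blank for an antibacterial coating. But roughened plastic can itself deplete suspended bacteria, probably because they stick, so the coating gets too little credit. Neither control is idle.

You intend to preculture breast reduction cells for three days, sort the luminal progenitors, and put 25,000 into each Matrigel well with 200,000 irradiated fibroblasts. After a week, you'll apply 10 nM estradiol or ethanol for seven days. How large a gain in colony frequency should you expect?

Consider what accompanies the ethanol, for a helper that favours your outcome eats into the measurable difference. Like the plastic, fibroblasts act by themselves, and can nearly double progenitor frequency. Like the light, they affect both arms and probably leave little headroom. You may see only ten or fifteen percent, and wrongly think estradiol unimportant.

Save the feeders for the colony assay, and seed 50,000 progenitors alone, where a twofold gain is possible. This may not hold in every lab, so see whether your vehicle wells keep their initial frequency. Confirm signalling with PGR, GREB1, H19 and ESR1 at 24 hours, adding treatment day seven if you can. PGR induction is usual, but never abandon a culture solely over flat PGR and TFF1.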